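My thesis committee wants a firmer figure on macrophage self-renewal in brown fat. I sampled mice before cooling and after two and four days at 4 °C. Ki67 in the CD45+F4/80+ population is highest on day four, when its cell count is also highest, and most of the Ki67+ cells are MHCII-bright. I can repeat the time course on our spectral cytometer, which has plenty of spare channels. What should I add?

Add markers that separate macrophages from dendritic cells, and measure division in each. Cold enlarges a monocyte-derived dendritic population that is also F4/80+, so your two rising curves may describe different cells. Bright MHCII cannot decide the matter, because resident macrophages express it too.

Remove eosinophils with Siglec-F and monocytes with Ly6C. Require both CD64 and MerTK for macrophages, then find dendritic cells among the rest using CD11c and MHCII. CD11b and CD209a will pick out the monocyte-derived ones. Inject EdU two hours before harvest, especially on day four, and check where the labelled events fall on these markers.

For every time point, plot cells per depot and percentage cycling by subset. Multiply each subset's share of the old gate by its cycling fraction, then divide by the sum of those products to obtain its contribution.

Dendritic cells probably dominate, though that expectation comes from gene expression at a single cold time point. Keep macrophage division in your thesis as a conclusion only if EdU increases in the macrophages themselves.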